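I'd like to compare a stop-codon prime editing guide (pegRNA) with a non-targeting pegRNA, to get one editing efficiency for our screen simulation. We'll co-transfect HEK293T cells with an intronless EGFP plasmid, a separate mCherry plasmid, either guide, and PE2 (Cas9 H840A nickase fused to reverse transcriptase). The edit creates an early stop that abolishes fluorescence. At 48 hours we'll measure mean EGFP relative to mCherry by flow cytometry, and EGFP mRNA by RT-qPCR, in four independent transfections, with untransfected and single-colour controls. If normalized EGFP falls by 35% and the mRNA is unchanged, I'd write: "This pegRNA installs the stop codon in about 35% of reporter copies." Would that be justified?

Let's see, if 35% of copies acquired the stop early on, you'd expect about 35% less green signal. The mRNA could well stay level, since an intronless transcript largely escapes nonsense-mediated decay. So your result would fit. But could we get it with much less editing?

Unequal transfection is reasonably handled by mCherry and the replicates, and both arms carry the burden of PE2. Indels could destroy fluorescence while sparing the mRNA, though with a single nick I'd expect them to be a minor contribution.

What about the editor simply sitting on EGFP? It could obstruct transcription, or nicking could cause plasmid loss, and the non-targeting guide would mimic neither. Unchanged mRNA ought to exclude those. But with no intron, your primers can't distinguish cDNA from the abundant transfected plasmid, and you haven't mentioned DNase or a no-RT control. Carryover could hide a real drop.

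Suppose the RNA measurement is clean, though. The spacer pairs with one DNA strand, while the pegRNA's extension is complementary to the other. One of them must therefore be antisense to the EGFP message, and might reduce translation without reducing RNA. I don't know how large that effect would be, but your controls wouldn't reveal it.

And even if editing causes the whole drop, does the number carry over? The reporter starts expressing while PE2 is still being made, and EGFP lasts for a day or more. A copy edited at 30 hours has already made protein that you'll count at 48. Meanwhile, many delivered plasmids never reach the nucleus and contribute no fluorescence at all. So 35% less signal could correspond to either more or fewer than 35% of copies edited, and that error would go straight into your simulation.

I wouldn't write that sentence from these data. Report a 35% reduction in normalized fluorescence, and get the efficiency by amplicon sequencing of DNase-treated reporter RNA, with a no-RT control, describing it as the fraction of reporter transcripts carrying the precise stop at 48 hours.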